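A rat mesenteric lymph vessel cut to include two valves usually contracts less when a modest pressure gradient drives fluid through it. A healthy longer segment rarely responds, probably because its greater resistance leaves too little shear on the wall.

Similarly, sparse labelling of mouse neurons uses a dilute driver vector to switch on a fluorescent one. A dilution suited to the hippocampus can leave infected cerebellar Purkinje cells dark, although more driver lights some up. In both cases, an input adequate for one target makes another seem incapable.

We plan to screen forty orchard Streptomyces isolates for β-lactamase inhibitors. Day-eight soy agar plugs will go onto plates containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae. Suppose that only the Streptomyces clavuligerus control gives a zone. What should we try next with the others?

Here too, one setting judges every target, so less responsive ones may register nothing. The control corresponds to the short vessel or hippocampus, and penicillin to the gradient or driver. With little penicillin, partly inhibited enzyme probably still protects the lawn, and weak producers would be discarded.

Retest before scoring negatives, because activity missed at 6 µg/mL can appear at 60, however good the control looks. Pour matched plates at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL stock per 100 mL of agar. Confirm that the lawn stays confluent at 60. A zone without penicillin indicates an antibiotic, while one appearing only at 60 suggests a weaker or scarcer inhibitor.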